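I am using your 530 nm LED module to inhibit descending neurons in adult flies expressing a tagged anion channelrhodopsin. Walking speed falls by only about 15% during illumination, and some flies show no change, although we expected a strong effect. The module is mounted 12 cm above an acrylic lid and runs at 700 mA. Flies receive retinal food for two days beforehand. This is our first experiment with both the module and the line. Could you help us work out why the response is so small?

Most likely, too little light is reaching the flies. An LED spreads considerably over 12 cm, so 700 mA can still give a dim arena. Put a power meter set to 530 nm under the lid at fly height, divide by the sensor area, and check both center and edges. For GtACR1, start around 20 to 50 µW/mm² and test up to about 100. Moving an unlensed module to 6 cm gives roughly four times the central intensity, and a collimating lens also helps. Use continuous light for 5 to 10 seconds through a clear lid, with parental controls to reveal visual or heating effects.

Check which channel you have, too. GtACR1 peaks near 515 nm and suits this module, whereas GtACR2 peaks near 470 nm and is better driven with blue light.

Retinal is the next suspect, as two days can be marginal and uneven feeding could explain the nonresponders. Try three to five days on 0.5 to 1 mM all-trans-retinal in foil-wrapped vials, replacing the food every two days.

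After that, use the tag to check expression in a few responders and nonresponders. Faint or missing labeling in the descending neurons calls for checking the cross, then trying a stronger driver or a second effector copy.

The quickest way to separate these is to run an intensity series alongside flies expressing the same channel under a motor neuron driver such as OK371-GAL4. They should collapse within a second or two. If they don't, work on the light, retinal or effector stock. If they do, and your well-labeled flies plateau at 15% as intensity rises, these neurons may contribute only modestly to speed or respond poorly to chloride-based inhibition. A stronger effect with Kir2.1 would suggest the latter.

When scoring, compare each fly with its own baseline and include only trials where it was walking at light onset, since stationary flies dilute the effect.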